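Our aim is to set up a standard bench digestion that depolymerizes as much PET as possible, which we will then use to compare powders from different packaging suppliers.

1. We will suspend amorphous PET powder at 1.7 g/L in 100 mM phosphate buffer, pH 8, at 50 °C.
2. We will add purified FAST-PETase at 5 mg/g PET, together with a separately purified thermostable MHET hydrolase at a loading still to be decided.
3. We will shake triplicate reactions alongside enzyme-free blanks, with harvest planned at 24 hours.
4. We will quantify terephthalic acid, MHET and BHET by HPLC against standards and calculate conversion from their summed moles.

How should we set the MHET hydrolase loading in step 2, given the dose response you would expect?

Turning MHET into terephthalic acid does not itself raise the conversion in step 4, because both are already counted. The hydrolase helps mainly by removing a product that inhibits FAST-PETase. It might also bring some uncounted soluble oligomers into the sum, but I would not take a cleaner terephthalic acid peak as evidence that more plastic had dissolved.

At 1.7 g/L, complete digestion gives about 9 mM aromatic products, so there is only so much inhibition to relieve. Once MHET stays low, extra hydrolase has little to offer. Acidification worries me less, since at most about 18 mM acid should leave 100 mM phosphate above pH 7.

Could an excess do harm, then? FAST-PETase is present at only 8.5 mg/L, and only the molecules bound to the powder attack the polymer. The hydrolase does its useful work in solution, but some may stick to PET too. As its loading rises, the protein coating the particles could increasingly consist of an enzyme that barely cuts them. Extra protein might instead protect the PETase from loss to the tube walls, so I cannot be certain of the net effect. Timing matters as well as dose, though. Any interference, whether at the plastic or between the two proteins, can start on mixing, when there is no MHET to remove. Relief of inhibition becomes useful only later, and at this low solids loading it may not repay the early loss within a day. Harm therefore need not require an excess. Even the smallest addition could lower conversion at 24 hours, making zero the best loading, although the same dose might help in a longer digestion. Laboratories differ on whether this penalty appears, so I would test for it directly.

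On one representative powder, I would run FAST-PETase alone at 5 mg/g beside reactions that also contain 0.25, 1, 2 or 5 mg/g of hydrolase, all in triplicate. I would judge them by summed products at the planned 24 hour harvest, since disappearing MHET could make a slower reaction look healthy. Step 2 should use FAST-PETase alone unless a mixture beats it by more than the replicate scatter.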